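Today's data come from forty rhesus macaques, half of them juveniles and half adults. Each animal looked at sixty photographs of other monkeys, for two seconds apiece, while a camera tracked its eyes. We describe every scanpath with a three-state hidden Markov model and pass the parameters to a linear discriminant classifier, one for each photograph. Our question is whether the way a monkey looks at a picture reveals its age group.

A handful of fixations can support several quite different models, and the random starting point determines which one you get. You might fit once, cross-validate and permute the labels, but every permutation would reuse those same fits. The test cannot see that another seed might move mean accuracy by a few percentage points. For a weak effect, that can decide significance, even after averaging over sixty photographs.

So write down at least ten seeds before you begin, and repeat the entire analysis under each. Refit every model, keeping three states and ordering them by the same rule.

Next, reduce the features, because forty animals cannot support dozens of parameters. Start with the first principal component, and admit more only through nested cross-validation. Cross-validate each photograph under each seed, learning the scaling, components and classifier from the training animals alone. Never scale juveniles and adults separately.

Now shuffle the age labels among whole animals about 2,000 times, repeating the cross-validation each time. Shuffled accuracy should average near 50%. If it is much higher, hunt for leakage, which extra features magnify.

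Report the mean accuracy, median accuracy, shuffled chance level and p-value for every seed, and never pick a winner. The median may be steadier, but it needs its own permutation distribution, since its null value can exceed 50%.

For one overall test, average across photographs and seeds, using identical shuffles throughout. If b of B shuffled averages reach yours, p = (1 + b)/(1 + B). This extension is sensible but unvalidated. Add seeds until the between-seed standard deviation divided by √(number of seeds) is small beside your margin over chance.

If significance comes and goes, call the finding fragile. If it holds, you have stable computation, which still awaits replication. Finally, compare fixation counts and durations, because age may affect gaze in ways this classifier misses.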